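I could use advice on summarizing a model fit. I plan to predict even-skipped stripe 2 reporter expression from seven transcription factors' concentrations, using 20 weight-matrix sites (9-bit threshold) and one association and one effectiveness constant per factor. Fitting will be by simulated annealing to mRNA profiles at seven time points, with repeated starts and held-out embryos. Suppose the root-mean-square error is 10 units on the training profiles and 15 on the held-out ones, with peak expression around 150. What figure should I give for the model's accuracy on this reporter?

Let's follow the signal. Factors bind the enhancer, the reporter is transcribed, some mRNA decays, and what remains is stained and scaled into a profile. Our model drops sites below 9 bits and compresses the rest into fourteen constants. Could missing weak sites or mRNA persistence undermine the figure? They could distort what the constants mean, but any prediction error they cause is already counted when we compare with measured profiles.

Next, the profiles split into two sets. Annealing can absorb noise from the training embryos, so 10 is optimistic. The held-out embryos give a fair test, provided we choose among restarts by training error. Nothing here suggests otherwise, and a rise to 15 is unsurprising with new embryos.

Finally, we average squared errors across positions. Easy, unexpressed regions can dilute errors at the stripe, so we should state the spatial window and show predicted and observed profiles together. That defines the figure without invalidating it.

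We should report a held-out root-mean-square error of 15 units, about 10% of peak expression, with the training error of 10, about 7%, alongside as goodness of fit. That describes prediction for this reporter in new embryos over these seven time points.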